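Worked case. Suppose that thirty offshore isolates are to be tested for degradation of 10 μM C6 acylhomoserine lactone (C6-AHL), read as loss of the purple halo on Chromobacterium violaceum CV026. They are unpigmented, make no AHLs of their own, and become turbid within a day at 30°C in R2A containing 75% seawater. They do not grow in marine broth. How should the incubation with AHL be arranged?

Signal made by the isolates could conceal degradation, but these make none. The less obvious difficulty is that a liquid chosen to suit the organism may not suit the measurement. If it extinguishes the response on its own, an assay based on loss reports activity everywhere.

Seawater R2A can do so in this assay, by an undetermined mechanism. Adding AHL directly to the cultures could thus yield thirty apparent degraders, and marine broth offers no way out for these strains.

Grow them in R2A, and move them to phosphate-buffered saline (PBS) for the test. Centrifuge 0.5 mL at 7,000 × g for 5 minutes, discard all the medium and wash once. Resuspend in 0.5 mL of PBS containing 10 μM C6-AHL, and shake at 30°C for up to 24 hours. Accept a diminished halo only when the final pH is below 7.5 and AHL incubated in cell-free PBS still gives clear purple.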